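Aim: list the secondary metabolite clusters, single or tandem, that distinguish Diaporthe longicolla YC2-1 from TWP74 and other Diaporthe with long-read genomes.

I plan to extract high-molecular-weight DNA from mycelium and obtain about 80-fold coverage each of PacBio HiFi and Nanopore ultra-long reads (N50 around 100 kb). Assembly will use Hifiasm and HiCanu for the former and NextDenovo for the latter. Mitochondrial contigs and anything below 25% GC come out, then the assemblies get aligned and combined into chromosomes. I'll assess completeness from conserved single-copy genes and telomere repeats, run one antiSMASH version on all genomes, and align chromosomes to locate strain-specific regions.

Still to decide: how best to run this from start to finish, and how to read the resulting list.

Following a cluster from DNA to list, I first wonder whether tandem copies could collapse during assembly. Clusters usually span tens of kilobases, so HiFi accuracy plus 100 kb reads should resolve most arrays. Doubled depth would flag exceptions.

Could the GC filter then discard one? Clusters can sit in AT-rich regions, but a 40 kb cluster at 50% GC needs roughly 200 kb of flanking DNA at 20% to pull its contig down to 25%. At this coverage it should lie within a chromosome-scale contig anyway, so loss is unlikely.

Finally, antiSMASH depends on gene models and can merge neighbouring clusters into one region. That affects counting, but the chromosome alignments should expose it.

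I would run the plan as proposed, applying the GC cutoff to whole contigs, searching the discards for biosynthetic genes, and checking joins against spanning reads. I would annotate every genome identically, then compare core genes, their order and copy number. I would call a cluster distinctive when a comparator assembles continuously across the corresponding site and lacks it there and elsewhere, listing copy-number differences separately and gaps as unresolved. The list should reliably describe differences in biosynthetic potential among these genomes, with metabolite production still to be tested.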